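Immune cell co-cultures are meant to rank vaccine adjuvants by T cell proliferation. Some adjuvants suppress proliferation through both nitric oxide and prostaglandin E2, so blocking nitric oxide alone barely helps, and it looks irrelevant.

Likewise, removing a DNA methyl group that a protein recognises can leave binding almost unchanged, probably because the complex rearranges and recovers energy elsewhere. Both readouts undervalue a contributor that has a substitute.

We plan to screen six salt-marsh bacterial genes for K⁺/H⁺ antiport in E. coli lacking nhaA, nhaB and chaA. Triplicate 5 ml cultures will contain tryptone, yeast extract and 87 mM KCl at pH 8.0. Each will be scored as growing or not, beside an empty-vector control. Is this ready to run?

This screen also records only an outcome, which a substitute could sustain.

| Contributor | Readout | Substitute |
|---|---|---|
| Nitric oxide | Suppression | Prostaglandin E2 |
| Methyl group | Binding | Probably rearrangement |
| Cloned antiporter | Growth | Probably host transporters using added potassium |

With this much KCl the empty vector grows too, so real antiporters would be overlooked.

Change the medium first. Omit KCl, since tryptone and yeast extract supply enough potassium for rescue, and buffer with 100 mM HEPES–Tris at pH 8.0. Avoid pH 8.5, where real positives can fail. Read OD600 after 24 hours at 37 °C, requiring growth with a known K⁺/H⁺ antiporter and none with empty vector or a Na⁺(Li⁺)-only antiporter.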